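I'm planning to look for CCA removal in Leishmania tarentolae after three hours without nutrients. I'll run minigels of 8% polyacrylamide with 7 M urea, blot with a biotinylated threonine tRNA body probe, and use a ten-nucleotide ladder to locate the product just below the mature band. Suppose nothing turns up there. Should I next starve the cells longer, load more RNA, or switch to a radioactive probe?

Best answer. All three options keep you searching in a spot chosen from length alone. That's risky whenever a structured molecule loses only a sliver of itself. Some folding can survive in a denaturing gel, and a change in it might outweigh the change in size. Your product could be above the mature band, or hidden within it, so even a superb exposure of the space below could give you a false negative.

In the related Trypanosoma brucei, starvation yields a CCA-less threonine tRNA that runs above intact tRNA on your gel recipe, three missing nucleotides notwithstanding. Folding is a plausible reason but remains unproven, and for your species the reversal is only a suspicion.

So test the 3′ ends next. Run fed, starved and refed RNA with and without CCA-adding enzyme. A trimmed band should join the mature one, even if it has to move downward. If you see just one band, deacylate and ligate an adapter using a CCA-specific splint. More unshifted RNA in the starved sample than in the fed control would suggest hidden trimming, which you should confirm by counting tailless sequencing reads.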